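A hasty reader, learning that the S6K1 inhibitor PF-4708671 lowers tubulin acetylation, would decide that acetylation needs this kinase's catalytic activity. But the drug also drives the kinase into a highly phosphorylated state. That possibly removes a form which supports acetylation without catalysing anything.

A mutation can mislead similarly. R509H is used to disrupt dimers of another kinase, BRAF, yet it also loosens the binding of some drugs. If their effects fade, dimers get credit that may belong to drug occupancy. In both cases, two changes are being read as one.

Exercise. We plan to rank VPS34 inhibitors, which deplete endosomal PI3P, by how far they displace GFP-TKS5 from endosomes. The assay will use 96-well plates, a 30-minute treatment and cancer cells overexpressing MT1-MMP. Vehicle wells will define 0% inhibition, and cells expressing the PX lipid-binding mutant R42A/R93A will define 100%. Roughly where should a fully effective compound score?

Solution. The scale assumes that a disabled protein represents the absence of exactly one input. If the disabling change reaches a second function through shared structure, the reference shows a larger defect than removal of that input can produce.

Here lipid binding is the advertised loss, like catalysis or dimerisation above. The unadvertised one is association with MT1-MMP, which helps recruit TKS5. The parallels cannot give the size of the error, but in cells overexpressing MT1-MMP the lipid contribution is known to be modest. A fully effective compound should thus score well below 100%, and might be discarded as weak.

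R42A/R93A removes two functions that can be separated. R42A lacks detectable phosphoinositide binding but largely retains association and endosomal localisation. R93A still binds lipids fairly well but lacks both. Confirm this in the assay line with lipid strips and MT1-MMP co-immunoprecipitation, and replace the double-mutant reference with R42A. Compare it with wild type given 6 µM SAR405 for 15 minutes, and proceed with ranking only if that smaller drop is reliably measurable.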